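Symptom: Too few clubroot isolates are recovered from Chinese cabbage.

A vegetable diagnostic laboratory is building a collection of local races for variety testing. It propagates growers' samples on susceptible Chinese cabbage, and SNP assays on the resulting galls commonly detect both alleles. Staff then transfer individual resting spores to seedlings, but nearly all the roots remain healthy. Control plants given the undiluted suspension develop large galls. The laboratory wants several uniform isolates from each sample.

This pattern arises because a lone spore rarely establishes infection, even when the batch is viable. The double alleles reflect different genotypes living in the same gall.

Switch to inoculating with the full spore load of one host cell. In canola, this infects most pots and generally yields almost uniform isolates, apparently because the spores within a cell are largely of one genotype.

Loosen cells from fresh, mature, undecayed galls with cellulase and pectolyase. Choose those with crisp edges, no leaks and no internal divisions, and move each through clean drops until free spores disappear. Vortex gently with beads in 100 µL of water for about 12 minutes, then apply to three six-day-old seedlings sharing a pot.

The approach is unproven in Chinese cabbage, so begin with a small batch. Run your SNP assays on every isolate after five weeks, then confirm by sequencing at about 40× alongside the source, with the same filters retaining mixed calls. Keep isolates in which no more than about 1% of called SNPs are mixed, and re-isolate the rest.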